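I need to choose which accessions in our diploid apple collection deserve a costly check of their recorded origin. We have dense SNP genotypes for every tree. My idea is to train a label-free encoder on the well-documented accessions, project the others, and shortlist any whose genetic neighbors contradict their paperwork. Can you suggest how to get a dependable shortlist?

Every misplaced tree risks a wasted investigation, so get the encoder's paired training copies right first. Copies made purely by concealing genotypes can yield several times more placement errors, however much you conceal. Build them chiefly by flipping alleles, with concealment added afterward. Per copy, choose a fraction uniformly from 0 to 0.99 and alter that share of loci at random, turning homozygotes into heterozygotes and heterozygotes into a random homozygote. Keep the implausibly high rates. This is unproven in apples, so before shortlisting, compare it against concealment alone using documented trees the encoder never saw.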